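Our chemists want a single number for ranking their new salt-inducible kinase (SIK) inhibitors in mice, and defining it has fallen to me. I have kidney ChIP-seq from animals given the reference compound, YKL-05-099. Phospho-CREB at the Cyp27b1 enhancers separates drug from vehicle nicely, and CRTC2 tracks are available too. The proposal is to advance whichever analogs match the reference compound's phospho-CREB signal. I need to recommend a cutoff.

Before setting a threshold, I have to know what it would reward. SIK inhibition should mobilize CRTC2 with little effect on CREB phosphorylation. But YKL-05-099 can also lift parathyroid hormone (PTH), which acts upstream and can multiply enhancer phospho-CREB several times over. We might end up selecting for hormone release and discarding clean inhibitors.

My first request will be serum curves for PTH and the suppressor FGF23, from half an hour to a day, covering our harvest. Findings on PTH vary between groups, so I must establish what happens at our dose. A routine mineral panel could miss it.

Next I need an unrelated scaffold, such as SK-124, since close analogs may share the side effect. I will run it beside the reference, their vehicles and a 30-minute PTH control. If it recruits CRTC2 without raising PTH or phospho-CREB, I will drop the proposed score. I would use treated-over-vehicle normalized CRTC2 density instead, always reported with serum PTH, because the hormone recruits CRTC2 too. Receptor blockade should show how much signal is direct before I fix a cutoff.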